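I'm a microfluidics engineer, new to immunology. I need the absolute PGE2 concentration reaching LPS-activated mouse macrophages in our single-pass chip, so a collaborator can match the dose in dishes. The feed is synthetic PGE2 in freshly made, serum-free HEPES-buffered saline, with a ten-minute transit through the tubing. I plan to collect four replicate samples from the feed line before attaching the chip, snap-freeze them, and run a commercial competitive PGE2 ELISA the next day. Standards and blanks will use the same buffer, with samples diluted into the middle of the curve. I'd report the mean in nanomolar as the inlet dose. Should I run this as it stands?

My first concern with a competitive PGE2 ELISA is whether the antibody sees anything besides PGE2. In biological samples, related prostanoids, metabolites and binding proteins can distort the result. This feed contains one synthetic compound in defined saline, and the standards and blanks share that buffer, so cross-reactivity and matrix mismatch should be small. Dilution into the middle of the curve puts the measurement where it is most precise.

Could the compound change before it is measured? PGE2 dehydrates in water, especially at extreme pH, and albumin can promote its breakdown. Ten minutes in fresh, serum-free buffer near neutral pH should cost very little, as should snap-freezing and overnight storage. Some might stick to the tubing without carrier protein, but collecting at the end of the feed line includes that loss in the measurement.

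Activated macrophages make their own PGE2, which would confuse a measurement of the effluent. These samples are taken before the chip is attached, however, and the flow is single-pass, so cellular PGE2 cannot contribute. Uptake by the chip walls could in principle lower exposure downstream, but PGE2 is mostly ionized at this pH, continuous flow replenishes it, and the number is being reported specifically as the inlet dose. Nothing given makes that a reason to redesign the measurement.

Four replicates should give a reasonable estimate of sampling variation, with absolute accuracy limited mainly by the kit standard and ordinary immunoassay error. That should be adequate for choosing a matching starting concentration in dishes.

Yes, I would run this as it stands, and I am fairly confident it will give a sound inlet concentration. Report the dilution-corrected mean with its spread, using about 352.5 pg/mL per nanomolar for the conversion.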